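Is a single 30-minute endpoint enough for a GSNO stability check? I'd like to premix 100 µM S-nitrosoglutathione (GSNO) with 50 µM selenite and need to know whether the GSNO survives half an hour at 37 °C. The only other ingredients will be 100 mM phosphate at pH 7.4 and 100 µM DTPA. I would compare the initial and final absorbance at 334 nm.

Take a good starting reading as soon as the premix is made, and compare your 30-minute reading with it just as you propose. Use buffer containing the same selenite as your blank, and keep the sample capped and in the dark between readings, since light breaks down GSNO. The fraction remaining is the final A334 divided by the initial A334. A matching tube without selenite will show any loss due to handling.

There is a similar experiment in which an endpoint goes wrong. When cysteine is present along with about 10 µM or more selenite, GSNO decomposes, but secondary products then lift the absorbance again. A late measurement makes too much GSNO appear to be left, and you need a time course, with less selenite to measure extent.

Your selenite is in that range, but your ingredients include no reduced thiol. The spectrum of GSNO with selenite alone stays stable over this period, so there is no hidden dip between your two readings. Use the 30-minute endpoint, and take unchanged absorbance to mean that the GSNO has survived.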